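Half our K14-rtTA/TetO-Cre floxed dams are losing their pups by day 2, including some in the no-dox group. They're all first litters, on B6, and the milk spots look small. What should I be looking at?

My best bet is ordinary first-litter loss, which is common on B6 and would explain deaths in both groups. However, small milk spots also fit a lactation defect, and your no-dox dams aren't a clean control because TetO-Cre can recombine without doxycycline. Compare them with Cre-negative floxed littermates in the same room. If those lose litters too, work on husbandry. Provide nesting material and breeder chow, keep cages away from vibration, and avoid changing them from a few days before birth until day 5. Second litters usually do much better.

If losses follow the dam's Cre genotype, suspect leaky deletion. K14 is active in myoepithelium, so she may make milk but fail to eject it. Run PCR for the recombined allele on mammary tissue from no-dox dams, and collect inguinal glands for whole mounts and H&E on day 1, before involution confuses things. Sparse alveoli suggest poor development, while engorged alveoli with hungry pups suggest failed ejection, which you can check by testing contraction with oxytocin.

The third possibility is the pups themselves, since deletion in skin or oral epithelium can impair the barrier or suckling. Genotype dead pups and survivors. Mating dams to wild-type males removes this complication because no pup will be homozygous floxed.

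The quickest way to separate mother from pups is a reciprocal foster on the day of birth with an experienced dam, ideally a CD-1 mated a day or two ahead. If your pups thrive while her healthy pups lose their milk spots, the problem is maternal. If yours still fail, look at the pups. Weigh litters daily, and foster any with empty stomachs that same day, rubbing them in the new dam's bedding first.

For the next round, I'd rebreed these dams to wild-type males alongside Cre-negative controls, with fosters ready. If you find substantial deletion without dox, move to a basal CreERT2 line and induce several weeks before mating.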